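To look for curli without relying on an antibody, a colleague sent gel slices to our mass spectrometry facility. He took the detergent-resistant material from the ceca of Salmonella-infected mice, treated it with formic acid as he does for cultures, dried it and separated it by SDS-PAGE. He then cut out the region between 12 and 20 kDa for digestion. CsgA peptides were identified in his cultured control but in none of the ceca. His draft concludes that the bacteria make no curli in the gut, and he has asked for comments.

The conclusion does not follow, because the instrument saw only protein that reached the excised region. One formic acid treatment usually frees CsgA from cultures, whereas curli in intestinal tissue can stay polymerized and never leave the well. He may have thrown his target away with the top of the gel. He should repeat the preparation with three full acid cycles.

1. Grind cecum, and colon if available, in liquid nitrogen. Boil a 50 mg portion in 500 µL of SDS sample buffer for 10 minutes.
2. Collect the insoluble fraction at 25,000 × g for 5 minutes and rinse it twice, using 500 µL of water each time.
3. Suspend it in 500 µL of 90% formic acid inside a fume hood. Freeze all of it at −80°C for an hour and lyophilize for 24 hours with acid-resistant equipment.
4. Take the dried material through step 3 two more times, always with new acid.
5. Resuspend in 50 µL of 1× SDS sample buffer and clear at 25,000 × g for 2 minutes. Load 20 µL at once, unboiled, onto a 12% gel with a 5% stacker.
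6. Using acid-treated purified curli as a guide, excise both the 15–17 kDa monomer region and the dimer region at about twice that mass.
7. Immunoblot a parallel gel with its wells intact. Staining restricted to a well means that sample should receive further cycles before interpretation.

The evidence behind this preparation is slim and comes from immunoblots, so he should verify it for his readout. Equal aliquots given zero, one and three cycles should show CsgA shifting out of the well and into the excised regions. His cultured control cannot substitute for that check.

Uncolonized ceca, and ideally ceca carrying a curli-deficient strain, need identical handling to establish specificity. If several animals remain negative, he should report "not detected" with their bacterial loads, since neither full release nor detection at low colonization is assured.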